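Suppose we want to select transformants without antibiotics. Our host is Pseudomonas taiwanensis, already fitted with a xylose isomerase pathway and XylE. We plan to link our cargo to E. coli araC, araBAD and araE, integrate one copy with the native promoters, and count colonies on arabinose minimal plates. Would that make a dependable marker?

A marker needs prompt growth, and in this background araE causes long, irregular lags, even at one copy. Induction may yield too much AraE, or sugar may enter faster than it can be metabolized. Count early and you risk missing transformants, but wait and you select broken araE. With araCBAD alone, the long lag disappears. Not every laboratory sees the same thing, so grow two or more clones of each design together on arabinose, timing their starts for up to a week. Unless araE helps in that test, our marker is araCBAD.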